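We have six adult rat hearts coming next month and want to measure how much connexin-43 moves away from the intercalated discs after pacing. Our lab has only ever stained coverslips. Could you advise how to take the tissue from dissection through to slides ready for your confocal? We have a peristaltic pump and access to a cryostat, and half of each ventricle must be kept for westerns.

I would split each heart fresh, freezing half for westerns and lightly fixing the rest for cryosections. Perfusing fixative would spoil the western half.

1. Excise at a consistent, short interval after pacing, since ischemia alters connexin-43 within minutes. Pump cold PBS through the aorta at about 10 mL/min until clear.
2. Halve the ventricles, keeping distance from the pacing site consistent. Snap-freeze the western halves, and later lyse with protease and phosphatase inhibitors.
3. Fix 2 to 3 mm slices in 4% PFA for 2 to 4 hours at 4°C, then wash.
4. Sink in 15% then 30% sucrose, and freeze in OCT over chilled isopentane.
5. Cut 10 µm sections at −20°C onto charged slides, with fibers running lengthwise to distinguish ends from sides.
6. Block for an hour in 5% goat serum with 0.2% Triton.
7. Apply rabbit anti-total connexin-43 and mouse anti-N-cadherin overnight at 4°C in a humid chamber.
8. Wash, add rat-adsorbed Alexa 568 and 647 secondaries at 1:500 for an hour, wash again, and mount in antifade under #1.5 coverslips.

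Measure the fraction of connexin-43 outside the N-cadherin mask, averaged per heart, and include unpaced controls. Practice on a spare heart first. If PFA weakens staining, use fresh-frozen sections fixed for 10 minutes in cold acetone. Another option is 3% glyoxal in PBS overnight at 4°C, without acetic acid or ethanol, which can dim both targets. That recipe is for perfused mouse heart, so check it on spare rat slices first.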